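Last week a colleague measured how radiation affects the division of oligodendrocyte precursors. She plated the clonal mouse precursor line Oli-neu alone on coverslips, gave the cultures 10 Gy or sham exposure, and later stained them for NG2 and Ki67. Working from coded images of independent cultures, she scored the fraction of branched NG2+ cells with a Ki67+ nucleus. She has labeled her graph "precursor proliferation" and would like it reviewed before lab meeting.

The label is appropriate. NG2+/Ki67+ counts become ambiguous in irradiated brain tissue, where dividing microglia can carry NG2 and remain branched without any visible lesion. In young adult rats, microglial division climbs roughly eightfold a week after 10 Gy, so Iba1+ cells must be excluded from such counts. Her coverslips, however, hold only a clonal precursor line, and there are no microglia to misidentify. An Iba1 stain would not change the assignment. She should compare the Ki67+ fractions across her independent cultures and present the graph as planned.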